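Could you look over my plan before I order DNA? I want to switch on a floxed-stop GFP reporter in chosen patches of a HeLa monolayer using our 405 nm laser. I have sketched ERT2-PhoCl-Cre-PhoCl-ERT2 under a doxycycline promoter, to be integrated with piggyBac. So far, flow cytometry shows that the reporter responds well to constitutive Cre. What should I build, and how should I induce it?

Build Cre-PhoCl-ERT2-linker-ERT2, using full-length Cre with its N-terminus free. Your sketch needs two cleavages per enzyme, and in stable inducible cells it can turn red without recombining. With both anchors behind one PhoCl, a single cut releases Cre.

Expect some dark leak, so keep expression low and brief. Sort dim cells before adding the reporter, titrate a 24-hour doxycycline pulse from about 2-10 nM, wash, and illuminate promptly. Evidence for this layout is limited, so compare GFP in lit and dark wells, with and without doxycycline, after five to six days.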